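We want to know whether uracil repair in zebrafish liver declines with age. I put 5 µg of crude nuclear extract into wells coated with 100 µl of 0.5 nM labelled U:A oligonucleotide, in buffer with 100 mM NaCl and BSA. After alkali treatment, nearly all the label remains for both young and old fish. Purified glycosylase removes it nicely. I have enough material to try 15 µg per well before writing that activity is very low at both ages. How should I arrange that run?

Reporting very low activity now could mislabel two active sets of extracts and hide an age difference. Nuclear extract is rich in DNA-binding proteins, which probably cover your small amount of substrate. With no other DNA present, cleavage tends to be slight and to decrease above roughly 0.5 µg per well, so 15 µg is likely to make matters worse. Your standard lacks those proteins and cannot reveal the problem.

1. Make the essential change first by adding 1 µg/ml herring sperm DNA to every reaction, standards included. It draws binding proteins away from the substrate, which salt and BSA cannot be trusted to do.

2. Keep 5 µg as your top load and try competitor concentrations on either side of that starting value. Adopt the lowest one that maximizes cleavage and leaves the standards unaltered.

3. Check access to the substrate. Incubate wells with extract, add excess purified glycosylase, and then apply alkali. They should lose as much label as wells given the enzyme alone. A shortfall suggests continued masking.

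4. Fit the standards to y = A·exp(−Bx) + C, with y as retained signal and x as activity. Obtain sample activities from x = −ln[(y − C)/A]/B, excluding readings close to the plateau.

5. Make twofold dilutions of young and old extracts, and compare ages where doubling protein doubles activity. If activity per microgram drops at higher loads, revisit steps 2 and 3. If it is steady but small, try U:G, for which you can expect roughly fivefold faster processing.

6. Verify that lesion-free DNA survives. Uracil glycosylase inhibitor should also suppress most cleavage if UNG is the main enzyme.

The masking explanation is indirect, and the threshold may differ in fish liver, particularly if DNA carries over into your extracts. Steps 3 and 5 will show how your own material behaves.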